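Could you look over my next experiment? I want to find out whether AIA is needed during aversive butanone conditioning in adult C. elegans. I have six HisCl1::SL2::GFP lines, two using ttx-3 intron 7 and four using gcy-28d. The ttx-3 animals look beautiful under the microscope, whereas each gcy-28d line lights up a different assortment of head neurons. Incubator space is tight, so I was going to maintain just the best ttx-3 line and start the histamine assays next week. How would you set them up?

Please make room for the gcy-28d animals. An AIA-restricted line can learn normally on histamine even though AIA contributes, probably because other neurons compensate. You are more likely to get an answer by blocking learning with a broad line and then asking whether sparing AIA restores it.

1. Score how often each neuron is fluorescent in each line. Keep broad lines with dependable AIA expression plus the extra cells, and keep ttx-3 for comparison.

2. Split food-deprived worms among buffer alone, 1 mM butanone, 10 mM histamine, and both together. After 90 minutes, wash three times and assay chemotaxis on plates lacking histamine.

3. Use two-way ANOVA to test whether histamine reduces the effect of odor exposure. A usable line must learn without histamine and remain attracted after histamine alone.

4. Now do the decisive experiment. Into a broad line with a defect, inject equal concentrations of plasmids expressing sense and antisense HisCl1 RNA from the long ins-1 promoter. Repeat the four treatments alongside the parent line. If learning returns on histamine, AIA is implicated. You can ask the same of AVF using unc-4.

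5. Double-stranded RNA can move between cells, so aim the same promoters at GFP and confirm that only the intended neurons lose fluorescence. Be cautious about ASI, where labeling is faint and ins-1 may also act.

6. Compare restricted drivers singly and together, adding short ins-1 if possible. Set aside any combination that learns poorly without histamine. Normal learning here, together with recovery in step 4, suggests redundancy, though weaker silencing remains possible.

7. Cross-check with gcy-28d::unc-103(gf), scoring its expression too. This silences chronically, so it cannot tell you when activity matters.

If sparing AIA works, report that learning requires a circuit containing AIA. You will not have identified its partners, and other odors or appetitive training would need their own tests.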